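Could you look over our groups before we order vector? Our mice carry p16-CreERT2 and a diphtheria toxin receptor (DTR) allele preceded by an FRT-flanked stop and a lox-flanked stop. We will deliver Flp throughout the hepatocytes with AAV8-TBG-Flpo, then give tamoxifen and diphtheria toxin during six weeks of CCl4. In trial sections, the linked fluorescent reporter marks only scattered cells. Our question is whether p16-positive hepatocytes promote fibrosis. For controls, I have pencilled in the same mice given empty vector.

Make your main control DTR littermates that lack p16-CreERT2 and receive the Flp vector. Flp removes one stop across the hepatocytes, leaving most of the liver protected only by the other. Slight read-through could let repeated toxin kill enough cells to cause fibrosis. Empty-vector mice escape this damage, so against them a helpful ablation looks weaker and a neutral one could look harmful.

1. List the cells that each recombinase alone leaves behind a single stop. Off-target killing is roughly population size × fraction recombined × probability of lethal leak. Without leak measurements, suspect the largest population, here the transduced hepatocytes.

2. If you can afford more groups, add your empty-vector group and mice with both recombinases but no DTR. Otherwise, keep Flp plus DTR, and report that the p16 knock-in and Cre effects are unmatched.

3. Match vector dose and the tamoxifen, toxin and CCl4 schedules across groups. A control spared the toxin cannot show this damage.

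4. Score collagen by zone as well as overall. CCl4 mainly injures pericentral zone 3, so periportal or midlobular fibrosis found only in mice with both Flp and DTR suggests an artifact.

5. Before the main experiment, run the full schedule without CCl4 in Flp-treated DTR mice lacking Cre, with and without toxin. Measure ALT, cell death and collagen. Your sparse fluorescence cannot exclude leak, because very little receptor can make a cell sensitive.

6. Choose the shortest course that depletes your target with little background injury. Six weeks needs its own validation, since damage that is mild at four may accumulate. Change systems if the background approaches the effect you expect.

The evidence for this artifact is limited and qualitative, and read-through is only the proposed cause, so let your pilot decide how much it matters. Brief dosing or a construct shown to be functionally tight could change which control comes first.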